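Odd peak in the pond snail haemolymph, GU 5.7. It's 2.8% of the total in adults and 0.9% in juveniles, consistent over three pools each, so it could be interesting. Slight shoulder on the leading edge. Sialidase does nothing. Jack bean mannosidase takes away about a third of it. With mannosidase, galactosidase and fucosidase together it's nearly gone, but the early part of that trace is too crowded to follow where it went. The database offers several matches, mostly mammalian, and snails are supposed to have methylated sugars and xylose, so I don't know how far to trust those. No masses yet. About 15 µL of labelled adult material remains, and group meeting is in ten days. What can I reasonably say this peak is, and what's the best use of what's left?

You can call it a probable mixture of at least two glycans, about threefold higher in relative abundance in adults, with roughly a third carrying accessible alpha-mannose. That assumes the mannosidase digest was specific and went to completion. There is no evidence of sialylation.

The remainder could carry terminal galactose, fucose or GlcNAc, and the combined digest can't distinguish these. Check your enzyme certificates: bovine kidney fucosidase can contain traces of beta-N-acetylglucosaminidase, which may remove a GlcNAc cap overnight and let mannosidase digest a glycan that has no fucose. Core fucose alone wouldn't explain the mannosidase resistance.

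I wouldn't name a structure from the database. Methylation reduces HILIC retention and can block enzymes, and xylose can hinder mannosidase, so mammalian matches could easily mislead you.

Masses are the best use of what's left. Book LC-MS now and, assuming a few microlitres gives a usable signal, divide the sample like this:

- Use 5 µL for positive-mode HILIC LC-MS/MS with fluorescence detection, examining the shoulder and apex separately. Include your label's mass in the search, and allow for methyl groups (14.016 Da) and pentose (132.042 Da). Fucose adds 146.06 Da and GlcNAc 203.08 Da.
- Use 2 µL each for beta-N-acetylglucosaminidase alone, galactosidase alone and fucosidase alone, overnight at 37 °C, plus 2 µL for a control without enzyme. Single digests should leave the products easier to follow. Use recombinant fucosidase if possible, since losing GlcNAc or core fucose gives a similar shift, about 0.5 GU. Run enzyme blanks and known standards too, which cost no sample, including a non-fucosylated, GlcNAc-terminated one that your fucosidase should leave intact.
- Freeze the last 2 µL for whatever the masses suggest.

Before spending any, overlay your existing traces to see whether mannosidase removes the shoulder. Also, any leftover sialidase digest still contains your peak and would be ideal for setting up the MS.

If LC-MS isn't available in time, collect the peak from one injection, dry it and try MALDI-TOF. Failing that, the single digests will still make a respectable update.

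For the meeting, show all six pool values and say: "A peak at GU 5.7 represents 2.8% of the adult profile and 0.9% of the juvenile profile. Its shape and digestion suggest a mixture, and we don't yet know which component accounts for the difference. Fucosylation is not established."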